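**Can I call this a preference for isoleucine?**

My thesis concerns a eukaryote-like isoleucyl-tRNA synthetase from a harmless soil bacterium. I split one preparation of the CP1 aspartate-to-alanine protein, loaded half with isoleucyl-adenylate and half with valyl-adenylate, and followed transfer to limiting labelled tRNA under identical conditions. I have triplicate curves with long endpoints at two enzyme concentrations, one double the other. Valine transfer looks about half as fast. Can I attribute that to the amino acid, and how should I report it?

**Best answer**

Divide the isoleucine rate constant by the valine rate constant and report the result as this mutant's discrimination at the transfer step.

Such a ratio can mislead when isoleucine is measured with wild-type enzyme and valine with the editing-deficient one. The alanine substitution can itself slow transfer, and that slowing then gets attributed to valine. You used a single mutant preparation for both substrates, so the protein is the same on both sides of your comparison. The ordinary reading applies, and no adjustment is needed.

Work through the analysis as follows.

1. Fit each time course to y = y₀ + A(1 − exp(−kt)). Let each curve have its own amplitude, because a different final yield does not necessarily mean a different rate.
2. Inspect the residuals and the late samples. The residuals should show no systematic trend, and the fitted plateau should match your endpoint. Look particularly at valine, since the slower reaction takes longer to finish.
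3. Compare the two enzyme concentrations for each amino acid. If k agrees within error, binding is not limiting. If it rises, increase the enzyme until it stops changing.
4. Average the replicate constants and calculate D = k(Ile)/k(Val). From your description, D should be near two.
5. Propagate the uncertainty. For independent estimates, SE(D) ≈ D × √[(SE(Ile)/k(Ile))² + (SE(Val)/k(Val))²]. Use a t-based confidence interval, given the small number of replicates, and see whether it excludes one.
6. Give both constants, their ratio, the buffer and the temperature, and identify the protein as the aspartate-to-alanine variant.

If those routine checks pass, you can write that this enzyme transfers isoleucine about twice as fast as valine. Keep the statement specific to transfer, since overall selectivity also depends on amino acid activation and editing.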